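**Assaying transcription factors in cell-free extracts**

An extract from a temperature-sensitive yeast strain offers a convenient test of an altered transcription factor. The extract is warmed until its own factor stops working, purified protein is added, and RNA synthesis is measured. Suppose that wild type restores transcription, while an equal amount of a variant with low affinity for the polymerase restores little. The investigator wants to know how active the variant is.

Warming can abolish activity while leaving binding intact. The extract's inactive factor may then occupy the polymerase, yielding to added wild type but excluding the variant. Equal input therefore cannot establish an intrinsic defect, even at the reaction temperature. Conversely, a factor that oligomerizes may borrow function from resident subunits, so successful rescue also needs verification.

The remedy is to assay without the resident protein. Prepare extract after shutting off the chromosomal gene with a repressible promoter, and confirm by blotting, before adding purified protein, that the factor is absent and the polymerase remains. Test the same protein preparations in both extracts, preferably including a partly active variant with normal affinity, which should perform similarly in each. Run the depleted extract with and without warming, and compare extracts under identical heat treatment.

Selective recovery of the weak binder implicates competition, and adding back heated temperature-sensitive protein should reverse it. A shortfall in depleted extract belongs to the variant. The evidence comes from living cells and is mixed, so make this comparison for each new factor.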